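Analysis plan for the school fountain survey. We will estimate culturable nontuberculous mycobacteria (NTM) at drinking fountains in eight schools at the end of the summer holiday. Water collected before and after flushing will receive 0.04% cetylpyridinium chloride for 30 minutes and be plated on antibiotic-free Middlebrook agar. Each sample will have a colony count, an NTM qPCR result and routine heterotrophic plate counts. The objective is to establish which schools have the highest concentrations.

The usual choice would be to rank colony totals and cite qPCR agreement. However, abundant competitors can survive pretreatment, leaving stagnant samples' colonies under 10% NTM versus at least 75% in cleaner water. Stagnation can raise both groups, so qCPR cannot vouch for colonies.

We will instead treat heterotrophic counts in the thousands per mL as a provisional warning. From every sample, we will identify a random 10% or more of colonies by mycobacterial MALDI-TOF. Rankings will use each sample's count × (NTM isolates ÷ isolates analyzed). Low results alongside high qPCR will be labeled compromised cultures.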